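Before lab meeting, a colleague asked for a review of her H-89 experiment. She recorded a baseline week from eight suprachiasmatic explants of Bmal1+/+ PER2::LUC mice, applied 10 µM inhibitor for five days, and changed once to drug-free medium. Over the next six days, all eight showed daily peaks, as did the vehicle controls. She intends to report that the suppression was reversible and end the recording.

The essential check is to compare each explant's peaks after washout with its own baseline. She should subtract drift, set aside the first peak as a possible response to fresh medium, and confirm that the remaining peaks recur at about the pretreatment interval. For this tissue, that means roughly 24 hours, give or take an hour. Six days supplies enough cycles to judge.

One medium change can mislead when Bmal1-null explants have spent days in H-89 or MDL-12,330A. Their rhythms depend on coupling between cells and, on the limited evidence available, usually return only after a second washout. Silence after the first would then call for another transfer and another week of recording.

Her explants are Bmal1+/+, however. They have intact cellular clocks and are expected to resume immediately, which matches her traces. Another washout would add nothing to her conclusion.

Provided the intervals agree with baseline, she can end the recording as planned. She should report the fraction that recovered, give periods before and after treatment alongside the vehicle values, and describe the suppression as reversible in wild-type tissue.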